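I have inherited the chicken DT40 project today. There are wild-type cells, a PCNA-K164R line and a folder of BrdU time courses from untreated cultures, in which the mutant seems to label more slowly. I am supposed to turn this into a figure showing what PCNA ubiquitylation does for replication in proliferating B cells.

First I need a RAD18 knockout and the double mutant. I can blame ubiquitylation only if both singles are slow and the double is no slower. My current pair could simply reflect a weakened clamp. That is probably true in fission yeast, where K164R slows bulk synthesis but ligase loss mainly delays late regions, reduces loaded PCNA and leaves gaps. The evidence across labs is mixed, so I must check in DT40, including blotting denaturing extracts for residual ubiquitylation. Until then, my legend will say only that the allele impairs replication.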